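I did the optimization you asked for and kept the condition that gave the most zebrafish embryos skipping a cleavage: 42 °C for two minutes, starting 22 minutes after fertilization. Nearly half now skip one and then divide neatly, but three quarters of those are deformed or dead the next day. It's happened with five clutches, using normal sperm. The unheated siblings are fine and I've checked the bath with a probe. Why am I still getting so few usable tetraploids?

Most likely the shock is landing at a damaging moment. Selecting for the most skipped cleavages was the wrong target, because an embryo can double its genome, divide neatly and still be badly damaged. At 22 minutes the first mitosis is starting and heat is poorly tolerated. Try about 18 minutes, in the brief gap between pronuclear fusion and prophase.

That gap may fall slightly earlier or later in your hands, so split a synchronous IVF clutch among starts at 16, 18, 20, 22 and 24 minutes, plus an unheated control. Time from adding water, hold at 28 °C before and after, and keep the shock unchanged. Sort at 35 to 45 and 50 to 60 minutes for embryos exactly one cycle behind, keeping both one-cell and two-cell stalls. Across three clutches, score normal-looking stalled embryos at 24 hours per fertilized egg.

If every timing is poor, the dose is probably too harsh. Try 41 and 41.5 °C, or 90 seconds, at the best time, using a mesh basket moved straight back into 28 °C water.

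Uneven chromosome segregation could also be giving you aneuploids or mosaics, so check spreads from normal and deformed embryos for about 100 chromosomes. Even clean tetraploids die by about five days, whatever the timing. Expect substantial early loss too, and fall back on larger batches and early analysis.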